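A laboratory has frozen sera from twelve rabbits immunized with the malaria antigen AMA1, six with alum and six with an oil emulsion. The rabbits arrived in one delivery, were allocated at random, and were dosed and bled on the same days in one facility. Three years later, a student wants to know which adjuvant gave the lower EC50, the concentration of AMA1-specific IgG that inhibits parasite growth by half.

1. Stored samples are usually just assayed side by side, so when is that flawed?

It misleads when the groups come from separate cohorts, whose potency per microgram may differ two- to threefold with an identical vaccine. A freshly immunized comparator is then needed.

2. Does that apply here?

No. These rabbits were randomized from one delivery and immunized together, so they share a cohort.

3. How should the student proceed?

The student should titrate all twelve samples together, fit one EC50 per rabbit, and report the geometric mean ratio with its confidence interval.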